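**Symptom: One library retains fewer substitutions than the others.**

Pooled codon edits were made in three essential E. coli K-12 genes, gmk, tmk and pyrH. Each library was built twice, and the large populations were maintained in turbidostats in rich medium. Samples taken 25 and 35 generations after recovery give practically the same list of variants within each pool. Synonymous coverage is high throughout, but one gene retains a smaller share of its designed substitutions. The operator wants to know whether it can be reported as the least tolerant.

**Diagnosis:** A ranking like this is unreliable when it comes from cells harvested soon after editing. Variants that cannot sustain growth may still be present then, and because they clear faster for some genes than for others, each library looks too tolerant by a different amount. The remedy in that case is further growth until dropout levels off everywhere.

Here, the variant lists stayed practically unchanged between generations 25 and 35. Dropout has already levelled off in every pool, so the ordinary presence calculation applies and no more passaging is needed.

**Procedure:**

1. Use the generation 25 sample for all three genes. Bring the samples to comparable read depth per designed variant, subsampling if necessary.
2. Count only reads that carry both the intended substitution and its accompanying silent edits. This keeps most sequencing errors out of the totals.
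3. Apply one presence threshold throughout, such as ten reads.
4. For each gene, divide the number of substitutions present by the number designed. Give synonymous coverage beside the result so that readers can judge editing completeness.
5. Compare the two independent builds. Treat the genes as different only if the gap between them clearly exceeds the disagreement between builds.
6. Confirm that substitutions at known catalytic residues are depleted. Reconstruct any unexpected survivor individually before describing it as functional.

**Reporting:** If these routine checks pass, report the gene with the lowest fraction as the least tolerant of the three. State the strain, medium and generation sampled, because the result belongs to those conditions. As in any competitive culture, some missing variants may be viable but slow, so describe them as depleted without claiming that every one is lethal.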